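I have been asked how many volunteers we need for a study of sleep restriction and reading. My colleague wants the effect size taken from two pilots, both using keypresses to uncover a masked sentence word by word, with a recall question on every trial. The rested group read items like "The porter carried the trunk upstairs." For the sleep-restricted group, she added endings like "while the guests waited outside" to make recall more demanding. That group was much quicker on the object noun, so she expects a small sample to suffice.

Before calculating power, I need an effect that belongs to sleep. These pilots also differ in sentence length, and lengthening can cut times on unchanged words by about a quarter. It is no protection that the ending follows the noun, or that harder recall ought to encourage care. Readers may ration their time when they see a longer mask, although that explanation is untested.

Required sample size scales roughly as 1/d², where d is the standardized effect. If sleep accounts for only half the gap, I would recruit a quarter of the people we need. It might account for none. A length covariate cannot rescue the estimate, because every tired reader had long sentences.

I will therefore choose the smallest sleep effect worth detecting and simulate power on log reading times, using the pilots only for rough participant, item and residual variances. The main study will randomize people to rest or restriction, with identical sentences, questions, fillers and trial counts. The budget must include fresh rested controls.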